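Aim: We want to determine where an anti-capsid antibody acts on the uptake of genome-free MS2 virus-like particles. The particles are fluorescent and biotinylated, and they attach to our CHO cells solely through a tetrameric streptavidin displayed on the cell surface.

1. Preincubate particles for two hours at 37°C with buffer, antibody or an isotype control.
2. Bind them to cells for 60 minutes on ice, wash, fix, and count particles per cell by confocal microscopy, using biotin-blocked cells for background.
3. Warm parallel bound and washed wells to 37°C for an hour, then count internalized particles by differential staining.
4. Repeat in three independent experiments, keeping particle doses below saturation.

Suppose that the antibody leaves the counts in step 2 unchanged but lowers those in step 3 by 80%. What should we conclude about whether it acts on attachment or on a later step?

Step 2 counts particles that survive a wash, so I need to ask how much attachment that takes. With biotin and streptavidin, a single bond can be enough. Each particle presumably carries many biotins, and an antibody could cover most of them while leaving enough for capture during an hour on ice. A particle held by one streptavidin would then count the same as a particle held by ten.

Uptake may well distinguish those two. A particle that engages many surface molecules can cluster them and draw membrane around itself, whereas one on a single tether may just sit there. But a particle sitting there is already attached, and failing to gather more streptavidin or become wrapped is a failure of what follows. The question is whether the cold count could hide a loss of attachment itself.

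It could if particles were only loosely tethered on ice and needed a second receptor to hold on at 37°C. Here they attach solely through biotin and tetrameric streptavidin, which bind firmly in the cold, and even one such bond should generally outlast the warm hour. There is no separate stage of firm binding for step 2 to miss, and detachment is not a plausible source of an 80% loss. Doses below saturation keep the count sensitive to reduced capture, while the biotin-blocked cells and isotype control cover nonspecific effects.

I would run the experiment as written and conclude from that result that the antibody acts after attachment, reducing uptake in this system. Whether it hinders clustering, wrapping or another part of internalization remains open, but that does not change the answer.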